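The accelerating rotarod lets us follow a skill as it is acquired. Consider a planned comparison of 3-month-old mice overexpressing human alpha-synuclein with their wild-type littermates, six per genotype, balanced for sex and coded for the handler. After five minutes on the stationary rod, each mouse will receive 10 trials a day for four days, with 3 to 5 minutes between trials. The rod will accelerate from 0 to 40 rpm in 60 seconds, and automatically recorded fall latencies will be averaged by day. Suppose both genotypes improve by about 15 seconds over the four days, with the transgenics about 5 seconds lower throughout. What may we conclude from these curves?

Each curve carries two kinds of information. Its height tells us how well the mice perform, and its rise tells us how much they gain from practice. The rod speeds up by two-thirds of an rpm each second, so a 15-second improvement means that both genotypes come to tolerate about 10 rpm more, while the 5-second gap amounts to about 3 rpm.

We might wonder about body weight, since heavier mice tend to fall sooner and the genotypes need not weigh the same. However, an adult mouse's weight changes very little in four days. Any handicap it imposes is present from the first day to the last, and largely cancels when we compare each animal with its own starting score. To distort our reading of learning, weight would have to change the rate of improvement, and by just enough to conceal an opposite effect of genotype. Nothing in these parallel curves suggests that. Weight could contribute to the constant gap, but we are not using that gap to measure learning.

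We may conclude that both genotypes acquire the skill and improve by a similar amount, with no sign of a motor learning deficit in the transgenics at three months, although six mice per group could miss a subtle one. The transgenics' slightly shorter latencies, if they hold up against the variation between mice, represent a difference in baseline performance that practice neither widens nor closes.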